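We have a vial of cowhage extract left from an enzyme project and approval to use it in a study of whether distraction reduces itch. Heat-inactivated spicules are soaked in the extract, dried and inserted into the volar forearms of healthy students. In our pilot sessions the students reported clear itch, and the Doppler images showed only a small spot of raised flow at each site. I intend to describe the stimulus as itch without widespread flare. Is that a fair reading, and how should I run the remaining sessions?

Your reading is fair. The word "extract" deserves a second look, because cowhage extract delivered through a needle raises blood flow over an area roughly ten times that seen with spicules. The likely explanation is that the fluid reaches mechano-insensitive nerve endings lying deeper in the skin. Your extract, however, is dried onto spicules, so delivery remains superficial. The small spots in your pilot are what this route should give.

Continue with the same preparation, and use one batch throughout, since extracts can differ in potency. Use inactivated spicules soaked in vehicle as the blank, and leave 10 minutes or more between sites. Record a baseline image, followed by images 1.5 and 3.5 minutes after insertion. Have the students score itch and pain separately from 0 to 10, every 10 seconds for 6 minutes.

Report the larger vasodilated area, calculated as pixels exceeding baseline noise times the area of one pixel. Start with a cutoff near 1 cm², adjusted against blank and histamine sites. Look individually at trials where redness spreads or itch never reaches 1, and otherwise keep your description.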